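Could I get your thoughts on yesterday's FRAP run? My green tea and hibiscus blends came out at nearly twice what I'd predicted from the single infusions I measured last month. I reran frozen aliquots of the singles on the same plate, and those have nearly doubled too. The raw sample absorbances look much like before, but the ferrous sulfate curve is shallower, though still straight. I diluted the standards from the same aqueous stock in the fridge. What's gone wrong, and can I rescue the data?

Your ferrous sulfate stock has almost certainly oxidised. With less Fe(II), the curve stays straight but flattens, inflating every result. The data should be recoverable.

1. Make fresh ferrous sulfate and run it beside the old stock under yesterday's conditions. The fresh slope should match last month's.
2. If it does, recalculate yesterday's blank-corrected absorbances with it, check that the singles return to their earlier values, and note the retrospective calibration.
3. If both curves are shallow, check the dilutions and which hydrate you weighed, then rerun with fresh reagent.

You can already compare blends with singles from yesterday's plate, since the error cancels, and the doubling is no evidence of synergy. In future, make standards on the day.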